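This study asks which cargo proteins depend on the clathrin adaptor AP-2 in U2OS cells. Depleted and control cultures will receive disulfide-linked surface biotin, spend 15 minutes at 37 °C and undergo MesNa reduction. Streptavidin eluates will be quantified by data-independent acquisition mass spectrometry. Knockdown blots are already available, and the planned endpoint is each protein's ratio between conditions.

Ratios will be calculated only after subtracting, for every peptide, the area from an identically handled, never-warmed, stripped sample of the same condition. Unreduced surface label otherwise counts as uptake. Cargo stranded outside by the knockdown could raise this background and hide its own AP-2 dependence, so surface pools will also be quantified.

A pilot will determine whether physical masking is needed. Fixed, permeabilized cells will be stained with fluorescent streptavidin for cytometry, with unstripped cells defining the total. Never-warmed, stripped cells supply the residual r, and the additional signal after warming supplies uptake f. We will evaluate contamination in each condition as r(1 − f) / [f + r(1 − f)].

Should it threaten our conclusions, all stripped, quenched cultures will receive 25–50 µg/mL free streptavidin for 30 minutes at 0–4 °C while intact. Five washes before lysis will prevent carryover from masking internalized cargo.

Because the benefit may not transfer between laboratories, we will require blocked, never-warmed cells to match unlabeled cells, with intracellular staining preserved in warmed cells. Proteins near background will be reported as unresolved.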